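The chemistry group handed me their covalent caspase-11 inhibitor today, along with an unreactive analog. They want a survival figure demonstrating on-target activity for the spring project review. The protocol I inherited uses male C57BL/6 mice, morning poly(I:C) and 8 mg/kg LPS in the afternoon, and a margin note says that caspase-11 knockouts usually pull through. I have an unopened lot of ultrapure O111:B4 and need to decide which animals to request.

I should request *Tlr4*−/− mice along with wild types and *Casp11*−/− mice, and find the lowest LPS dose that reliably takes the primed TLR4 knockouts to humane endpoints. The margin note only tells me that caspase-11 is necessary at 8 mg/kg. Poly(I:C) may leave TLR4 necessary too, in which case a compound hitting only that pathway would give chemistry the very figure they want.

I will center the pilot on 25 mg/kg in PBS, seven hours after priming, and continue checks beyond 48 hours. That starting value comes from a single colony, and ours may differ.

The caspase-11 knockouts have to outperform wild types at the chosen dose, or I will drop survival as evidence of the target. I should warn everyone that only around a quarter may survive, and that easing the challenge would bring the ambiguity back.

Pilot survival times will size the log-rank comparison of inhibitor, analog and vehicle in wild-type and *Tlr4*−/− mice. Protection without TLR4, backed by enzyme data, is what I can defend.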